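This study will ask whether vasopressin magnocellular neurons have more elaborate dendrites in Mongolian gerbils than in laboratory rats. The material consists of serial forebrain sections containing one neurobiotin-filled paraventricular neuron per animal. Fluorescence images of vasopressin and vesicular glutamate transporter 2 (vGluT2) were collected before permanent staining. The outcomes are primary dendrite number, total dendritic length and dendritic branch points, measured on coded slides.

Classification will precede measurement. Treating everything except one axon as dendrite could make a species difference in axon number look like a difference in dendritic complexity. Multiple axon-like processes are documented only thinly in rats and will not be presumed in gerbils, so every cell will be checked.

Tracers will verify all origins on the soma and proximal dendrites at 100× and pursue each process to its termination. Fibers lost at the internal capsule, fornix or stria medullaris will be sought farther along the tract and in its targets, with any reconnection flagged as inferred.

Three classes will be excluded from dendritic totals: main axons running toward the median eminence, their collaterals, and independent axon-like processes. The last class requires vGluT2, a long course at uniform diameter, or extensive thin beaded arborization. Beads by themselves will not qualify a process.

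Short, finely beaded processes on dendrites will be logged as ambiguous, and each species comparison will be run with and without them. Axonal origins and branch points will be reported by class as minimum values, because filling is incomplete.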